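A vector dose that is low by gene-delivery standards is easily misread as gentle. Used to seed vascular lesions in newborn mouse brains, it can produce dozens and shorten life. The standards were set for reaching many cells, whereas a sparse model needs only rare events.

Experience with rats can be equally misleading. They may breathe out almost none of a compound's radioactive label, while mice, for reasons unknown, lose a considerable fraction that way. Accounting designed for rats then underestimates what mice absorb.

Each expectation makes the unfamiliar case seem more like the familiar one than it is.

**Worked case**

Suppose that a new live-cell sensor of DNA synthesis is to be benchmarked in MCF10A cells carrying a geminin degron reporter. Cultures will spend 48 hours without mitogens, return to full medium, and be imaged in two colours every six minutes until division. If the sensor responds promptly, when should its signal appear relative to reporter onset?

The ready answer, simultaneously, draws on experience with another class of cells. Cycling cultures supply the expectation here, as ordinary gene delivery and rats did above, and released cultures inherit it untested.

In fact, MCF10A cells leaving starvation begin detectable EdU incorporation about an hour after the reporter rises, possibly because replication stress restrains synthesis. A prompt sensor of comparable sensitivity should thus appear about an hour after onset. Judged against the reporter alone, it would be wrongly rejected as sluggish.

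Because support for the exact figure is slight, the benchmark needs its own offset. Released and cycling wells are filmed, pulsed with EdU for 10–15 minutes and fixed at once. Cells are pooled in 20–30 minute intervals since onset, over 50 to each, and the delay is read where median EdU lastingly exceeds the G1 level. The sensor is then judged against onset plus the delay for that condition.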